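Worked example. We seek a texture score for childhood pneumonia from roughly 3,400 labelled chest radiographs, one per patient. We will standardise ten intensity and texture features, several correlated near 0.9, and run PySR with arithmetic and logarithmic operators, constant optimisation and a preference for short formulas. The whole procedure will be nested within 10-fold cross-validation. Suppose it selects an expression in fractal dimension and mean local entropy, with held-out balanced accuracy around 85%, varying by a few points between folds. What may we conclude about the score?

Your preference for short formulas could cost some accuracy, but a large loss would require substantial independent information in the omitted features. With several correlated near 0.9, much of that information is redundant, so I would expect longer expressions to gain little, perhaps a point or two as a rough guess. You can compare them within the existing folds. Either way, the accuracy you measured already includes any cost of simplicity.

Those correlations also mean that different folds may choose different, nearly equivalent expressions. That limits any claim that fractal dimension and entropy are uniquely important, but it does little harm to prediction. Optimism from searching many formulas is dealt with by nesting the whole procedure, including scaling and threshold choice, and using one image per patient. With about 340 images per test fold, a few points of variation is what sampling alone would suggest.

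You may conclude that your procedure yields a compact, readable score with about 85% balanced accuracy on new children from the same population, imaged and labelled in the same way. That is a reasonable estimate for the final formula refitted on all the data. Report its sensitivity and specificity, and how often the two features recur across folds. The result does not establish a unique formula or a biological mechanism, and performance at another hospital would need external validation.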